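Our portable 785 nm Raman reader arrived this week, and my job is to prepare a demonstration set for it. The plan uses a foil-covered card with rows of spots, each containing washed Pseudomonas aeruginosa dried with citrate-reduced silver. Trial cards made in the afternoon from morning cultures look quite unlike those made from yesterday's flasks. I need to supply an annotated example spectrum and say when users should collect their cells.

Bacteria dried with silver appear to release what they contained at harvest, including compounds they normally secrete. A portable reader sees the same chemistry as a microscope, so I cannot assume washed cells mean purines. My afternoon cards may show pyocyanin, which can dominate in late exponential growth and fade by the next day, however green the flask becomes.

I will start cultures at optical density 0.15 and fill rows at about 3, 6 and 24 hours. Each harvest gets adjusted to 0.3, because crowding on the silver can change the pattern. I will wash cells from 1 mL three times, add 80 µL of colloid, dry 10 µL spots for 90–180 minutes and average positions around each ring.

Pyocyanin and nucleobase standards go on the same card for whole-pattern comparison. I will also read blank colloid, medium, filtered final wash and undried cell–colloid supernatant, since release is an inference from limited evidence. Triplicates on three days will tell me which collection time reliably gives the spectrum I annotate.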